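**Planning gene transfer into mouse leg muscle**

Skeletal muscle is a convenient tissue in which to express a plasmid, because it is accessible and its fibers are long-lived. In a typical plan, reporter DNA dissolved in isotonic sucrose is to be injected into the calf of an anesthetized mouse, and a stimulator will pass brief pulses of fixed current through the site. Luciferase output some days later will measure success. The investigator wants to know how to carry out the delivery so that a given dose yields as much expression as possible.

The pulses should follow the injection immediately. It is tempting to let the DNA spread first, on the assumption that a large pool of sucrose will keep the site poorly conductive. In living mouse gastrocnemius, however, the drop in conductance is temporary and disappears within five minutes. Waiting even one minute roughly halves expression. The loss is easy to overlook, because delayed pulses remain much more effective than injection alone.

The electrical behavior suggests why. At constant current, voltage is inversely proportional to conductance, and at fixed geometry the field follows the voltage. Recovery of conductance therefore weakens the field while the current reading stays the same. This is the likely source of the lost expression, although DNA may also disperse or degrade. Prompt pulsing is effective in either event.

Begin with the equipment. Use an injection needle bearing two 2 mm electrodes with a 1 mm gap, and fill it with DNA at 2 µg/µL in 10% sucrose. Saline is not an equivalent carrier, since it raises conductance. Attach the leads and program five 4 ms square pulses at 50 mA, with the voltage limited to 120 V.

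Only then insert the needle, stopping when the first electrode has crossed the fascia. Deliver 50 µL, advance the remaining 2 mm to bring the electrodes to the middle of the bolus, and trigger the pulses at once. Afterward, note the voltage and obtain conductance from G = I/V.

Where a procedure forces a delay, the thing to try is to measure conductance at that delay and raise the current enough to restore the voltage. Doing so adds charge and heating, and it may not recover the expression. For routine delivery, complete every adjustment before the needle goes in, and pulse each muscle the moment its injection and centering are finished.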